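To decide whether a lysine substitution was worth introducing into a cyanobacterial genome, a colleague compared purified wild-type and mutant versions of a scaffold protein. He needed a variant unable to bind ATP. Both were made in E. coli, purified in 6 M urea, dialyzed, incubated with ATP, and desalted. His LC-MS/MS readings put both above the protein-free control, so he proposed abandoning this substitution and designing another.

It is too early to discard the mutant. Finding nucleotide in its extract does not show that it took up any during the assay. ATP and ADP from E. coli can accompany a protein through denaturation and dialysis, and a control lacking protein will never register them.

The deciding measurement is an extract of each variant that has never been given ATP. He should run these beside the ATP-treated portions, with identical incubation and desalting. For each nucleotide, he should subtract buffer alone from untreated protein, and ATP alone from treated protein, then divide each amount by its own recovered monomer. Treated minus untreated occupancy gives the gain to compare between variants.

Such background is thinly documented and probably small, but it could explain a faint mutant signal. The wild-type baseline cannot stand in for the mutant's.

A gain exceeding replicate uncertainty means the mutant still binds. If there is no gain but a substantial baseline, he should test for exchange using ATP labeled differently from his internal standards. Excluding rapidly reversible binding requires an equilibrium assay.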